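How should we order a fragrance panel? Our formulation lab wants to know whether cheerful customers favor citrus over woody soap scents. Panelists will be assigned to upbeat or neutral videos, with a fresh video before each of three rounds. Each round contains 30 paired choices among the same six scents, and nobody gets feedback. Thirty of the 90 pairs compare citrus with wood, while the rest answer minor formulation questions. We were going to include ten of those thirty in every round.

Data like yours arise from two links: a video changes mood, and mood tilts choices among increasingly familiar samples. Another video can renew the first link while the second weakens. Panelists then report being just as cheerful, yet the groups choose more and more alike. Averaging three equal rounds may lose a third to a half of the initial difference.

The main remedy is to give round one to the citrus-versus-wood pairs. Keep only fillers needed to disguise the question, and put any displaced critical pairs at the start of round two. Ask the minor questions afterward, accepting that they may understate mood effects.

Next, cost the alternatives with R = Σ w_b × λ^(b−1). R is the pooled effect relative to round one, w_b is the share of critical pairs in round b, and λ is retention per round. Panel size scales roughly as 1/R². Your plan needs about three times the people if λ = 0.45, and nearly twice as many if λ = 0.7.

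Later pairs do reduce noise, so use a pilot to estimate the average citrus choice proportion p and the within-group variance of true proportions τ². Pick the schedule with the largest R/√(τ² + p(1−p)/n), where n counts critical pairs.

Preregister the round-one group contrast. If critical pairs span rounds, counterbalance them and fit a mixed-effects logistic regression with group, round and their interaction, coding round one as zero so that the group term gives the initial effect. In a computational choice model, multiply the mood term by λ^(b−1) and compare against λ = 1.

Finally, plot group differences in choices by round and by position within rounds. Evidence for the decline is thin, its cause is unsettled, and scents may behave differently. Spread the pairs if your pilot shows stability or you want the time course. Pilot again if you add feedback or go much beyond 30 choices per round.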